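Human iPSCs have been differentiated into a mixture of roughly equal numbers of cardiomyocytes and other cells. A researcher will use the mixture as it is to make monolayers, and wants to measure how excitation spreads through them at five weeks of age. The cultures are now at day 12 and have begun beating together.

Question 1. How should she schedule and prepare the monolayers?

Answer 1. She should replate by day 18, ideally around day 15, and let the cells do all their remaining ageing on the recording surface. The usable window is days 12-18. She should dissociate gently in TrypLE for about 5 minutes at 37°C and seed onto Matrigel in RPMI/B27 supplemented with 10 µM Y-27632. Conduction needs about a week to return, so at least 10 days must pass before mapping. All groups should share a replating day, and some wells should remain undissociated as controls.

Question 2. Why not replate on day 25, giving non-myocytes less time to overgrow the sheet?

Answer 2. Two sheets of identical age can behave differently because of when they were dissociated. Beyond approximately day 20, unpurified cardiomyocytes tend to form badly connected clusters, even when plenty of them are present. The resulting slow waves, skipped beats and wave breaks resemble disease or drug effects. The mechanism is unknown and the evidence comes from one laboratory, so a new line merits replating on days 14, 18 and 24 with a shared mapping age. Purified cells often tolerate later plating, and single-cell assays need no such limit.

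Question 3. How can she tell that her sheets conduct uniformly?

Answer 3. She needs optical mapping, because sarcomeres, action potentials and connexin 43 can look normal in a disordered sheet. Pacing at 60 and 100 bpm should give one unbroken wave per stimulus. From the 100 bpm recording, she should select two equal regions at least 10 mm apart in the direction of travel, align the first peaks of their calcium traces and compute the correlation. A value of 0.8 or more suggests uniformity, although noise lowers it and her controls should guide the cutoff. Finally, she should compare velocity and maximum capture rate with same-age controls, and plot each pixel's amplitude to confirm a branching network rather than separate islands.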